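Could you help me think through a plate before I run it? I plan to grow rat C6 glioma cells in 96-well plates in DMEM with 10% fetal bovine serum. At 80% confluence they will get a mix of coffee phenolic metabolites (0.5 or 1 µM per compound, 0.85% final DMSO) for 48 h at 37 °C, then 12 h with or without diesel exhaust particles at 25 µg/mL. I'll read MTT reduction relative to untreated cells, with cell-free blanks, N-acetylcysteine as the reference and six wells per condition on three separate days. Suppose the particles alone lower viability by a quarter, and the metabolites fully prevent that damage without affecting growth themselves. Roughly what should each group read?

Let's set untreated cells at 100% and ask what else differs between the wells. The metabolite groups also get 0.85% DMSO, so any solvent toxicity would look like incomplete protection. To hide the rescue entirely, DMSO would have to remove a quarter of the signal, and about a tenth would blur it. C6 is a robust line, and we are treating nearly confluent cells in full serum, with little growth left to inhibit. At just under 1%, we would expect roughly zero to a few percent. Matching DMSO across the groups, while keeping an untreated set, accounts for that small offset.

Next we look at the readout. Diesel particles absorb light at the formazan wavelength, but 100 µL holds only 2.5 µg of them, and some leave with the medium. Against the strong signal from a dense monolayer, that contribution should be small, and we can estimate it by including particles in the cell-free blanks. Since the cultures will be dense after another 60 hours, we should also keep the MTT incubation short enough for absorbance to stay linear.

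So we expect untreated cells at 100%, metabolites alone at about 100% at either dose, particles alone at about 75%, and metabolites plus particles at about 100% at both 0.5 and 1 µM. N-acetylcysteine plus particles should also approach 100% if it protects fully and is washed out before the MTT goes in. Blanks should be close to zero.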